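A yeast cell surviving on the weakened kinase Dbf2-2 dies when that protein receives a degradation tag, even with degradation switched off. The tag probably costs the enzyme activity that it cannot spare.

In binding assays, a soluble peptide can become insoluble once it carries a fluorescent dye. This can happen with the dye well away from the binding motif, and the reason is unknown.

Both additions seem safely idle, yet both change their carriers.

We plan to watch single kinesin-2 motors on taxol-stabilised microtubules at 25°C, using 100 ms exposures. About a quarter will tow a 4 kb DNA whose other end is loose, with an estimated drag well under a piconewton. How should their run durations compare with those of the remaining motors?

Here too, an attachment has been cleared on one criterion, although it could affect its carrier by other routes. Match the parts:

| Carrier | Addition | Reassurance | What changes |
|---|---|---|---|
| Kinase | Degradation tag | Not induced | Cell survival |
| Peptide | Dye | Far from motif | Solubility |
| Motor | DNA | Tiny drag | Possibly run duration |

The analogy gives no direction. That comes from kinesin-1, whose runs can last roughly 35–50% longer with 3 kb of free DNA, though the estimate is loose. Slow diffusion probably keeps a detached motor nearby until it rebinds, so two runs look like one. Suspect longer runs for kinesin-2 as well, which could be mistaken for a firmer grip.

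A slowly diffusing cargo can lengthen measured runs without appreciable drag, but its effect must be measured for each motor. Allow enough movie time and microtubule length for a doubled mean. Give the DNA its own colour, fit carriers and non-carriers separately with one duration cutoff, and bootstrap their ratio. If rebinding is responsible, shorter DNA should bring that ratio towards one.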